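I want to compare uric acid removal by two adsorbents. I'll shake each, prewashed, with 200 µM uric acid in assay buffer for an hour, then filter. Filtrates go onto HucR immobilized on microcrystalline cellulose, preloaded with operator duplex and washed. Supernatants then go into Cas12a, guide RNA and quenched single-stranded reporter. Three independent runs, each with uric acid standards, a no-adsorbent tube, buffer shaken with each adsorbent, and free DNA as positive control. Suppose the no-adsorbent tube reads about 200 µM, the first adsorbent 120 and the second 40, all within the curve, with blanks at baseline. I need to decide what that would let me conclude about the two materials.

The signal depends on uric acid releasing operator DNA from HucR, so the first question is whether something else could release it. Related purines might matter in a biological sample, but here uric acid is the only one supplied. An interfering compound would have to leach from a prewashed adsorbent or form during the hour of shaking. The baseline adsorbent blanks argue against leaching, and nothing described suggests conversion to an active analogue. Extra release would also make removal look smaller, so it could not create the observed drops.

The opposite risk is that an adsorbent suppresses the signal by removing magnesium, shifting pH or shedding fines that bind DNA. A baseline blank cannot exclude this. However, explaining the ranking this way would require the second filtrate to under-read about threefold relative to the first. That is unlikely for prewashed materials in buffered, filtered samples, unless one is a strong ion exchanger or chelator. Spiking uric acid into the existing blank filtrates would be an easy confirmation.

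Loss to tubes, filters or spontaneous degradation is covered by the no-adsorbent tube, which returns essentially the full 200 µM. All readings also fall within the standard curve, so saturation is not distorting the comparison.

The results would therefore support the conclusion that the first adsorbent removes about 80 µM, or 40%, and the second about 160 µM, or 80%. The second removes about twice as much and leaves a third as much in solution under these conditions. With equal masses and volumes, its uptake per gram is also twice as high, at 0.16 versus 0.08 µmol per millilitre treated, divided by the adsorbent mass. This is a comparison at one concentration and one hour. Maximum capacity, binding rate and performance in serum would each need their own measurements.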